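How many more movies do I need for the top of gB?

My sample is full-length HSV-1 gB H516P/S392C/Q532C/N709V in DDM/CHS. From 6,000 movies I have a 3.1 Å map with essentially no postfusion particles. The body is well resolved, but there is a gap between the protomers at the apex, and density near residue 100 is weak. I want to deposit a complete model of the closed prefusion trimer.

More movies are unlikely to help, because that construct adopts the primed state. Look for a kink near 511 to confirm it. H516P disfavors the straight central helix that closed gB shares with postfusion gB, and Q532C lies where the 392 loop travels during opening.

Revert all four mutations and keep your detergent, at pH 8. Expect around four-fifths closed particles, though you should count your own classes because that estimate has little replication. For an entirely closed sample, use S392C/A527C alone, accepting some distortion around 392.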